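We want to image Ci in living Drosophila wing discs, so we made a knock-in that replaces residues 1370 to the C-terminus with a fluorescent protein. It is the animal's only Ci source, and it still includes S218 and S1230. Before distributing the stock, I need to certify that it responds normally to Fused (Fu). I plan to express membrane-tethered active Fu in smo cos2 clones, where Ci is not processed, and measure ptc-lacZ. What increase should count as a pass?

A quick pass/fail call could label this protein dead to Fu when it still responds in normal tissue. Your replacement removes the S1382 cluster. Without Cos2, active Fu strongly stimulates Ci with intact sites, but it fails to stimulate, and often inhibits, Ci missing a cluster. Keeping S218 and S1230 does not protect you, so expect a flat or falling signal.

Measure smo and smo cos2 clones, each with and without active Fu, alongside dose-matched wild-type Ci. Divide clone intensity by wild-type border intensity from the same experiment. Subtract the value without Fu from the value with Fu, and test two-sided. Wild type should roughly double without Cos2, confirming that the kinase works. Stain full-length Ci to check abundance, and score anterior Engrailed because ptc-lacZ can saturate.

Base certification on the clones that retain Cos2, and on the anterior-posterior border with and without Fu kinase activity. Evidence for the inhibition is limited, and your tag changes more than phosphorylation sites, so check any attribution with an untagged point mutant.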